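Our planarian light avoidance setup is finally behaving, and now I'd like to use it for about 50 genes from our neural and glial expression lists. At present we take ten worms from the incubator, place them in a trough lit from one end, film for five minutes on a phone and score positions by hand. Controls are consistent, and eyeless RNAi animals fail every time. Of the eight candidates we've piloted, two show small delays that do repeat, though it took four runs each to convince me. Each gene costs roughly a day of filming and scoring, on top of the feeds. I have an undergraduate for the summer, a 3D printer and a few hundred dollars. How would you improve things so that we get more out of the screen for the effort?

I'd run many worms at once and make the test harder, because those small delays are costing you four runs each.

Print an array of 20 to 30 single-worm lanes with your current trough's length and lighting. Film from above in a dark box using a Raspberry Pi, a NoIR camera, an 850 nm backlight and an infrared-pass filter, for roughly $200. Soak the prints well and check that worms tolerate them. Have the student automate tracking with ImageJ or Python, extracting latency, speed and time in the dark, and validate it against hand scoring. Speed helps separate motor from sensory defects.

Before screening, spend two weeks using your two hits to find conditions that widen the gap. Try dimmer light, and try sustained stimulation, since worms lacking glia can look nearly normal rested yet lag or fail afterward. Record a baseline, put them on an orbital shaker at 50 to 100 rpm for 20 minutes with an LED lamp 25 to 30 cm above, then retest immediately and compare the change with controls. Single glial genes may give smaller effects, so include glia-depleted notch-1 RNAi worms to check the challenge works. Keep whichever separates knockdowns best while controls stay consistent. If neither helps, keep the original conditions and use more worms.

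Then screen staggered batches of eight to ten genes, with about 20 size-matched worms each, starved for a week. Include negative and eyeless controls plus one weak hit in every batch, with coded, randomized lanes. Screen once, and retest only the best candidates with nonoverlapping dsRNA. Afterward, amputate heads and retest at two weeks, as regeneration often exposes phenotypes masked by long-lived protein.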